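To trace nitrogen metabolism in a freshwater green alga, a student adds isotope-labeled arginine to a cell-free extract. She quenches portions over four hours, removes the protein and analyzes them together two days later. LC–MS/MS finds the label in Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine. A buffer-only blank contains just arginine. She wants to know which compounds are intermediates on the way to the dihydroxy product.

**1. What is the standard interpretation, and where does it fail?**

Every labeled, singly hydroxylated compound would normally be placed before the doubly hydroxylated one. However, dihydroxyarginine can spontaneously revert to monohydroxy forms, which inherit its label. The blank never contained it and therefore cannot show this.

**2. Which experiment matters most?**

She should measure new protein-free samples straight after quenching, keep them at room temperature, and measure again after hours, a day and a week. She needs an internal standard and verified fragments for each isomer. Whatever accumulates as dihydroxyarginine (D) disappears has a source that needs no enzyme.

**3. Would growth of the Nω isomer rule it out as an intermediate?**

It would not, because slow decay can coexist with direct formation. She should fit calibrated data to D(t) = D₀exp(−kt), find f as isomer formed per D lost, and compare f·k·∫D dt across incubation and handling with the fresh amount. Decay may differ before quenching, so she should also check whether the isomer appears before D and whether the extract converts it to D.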